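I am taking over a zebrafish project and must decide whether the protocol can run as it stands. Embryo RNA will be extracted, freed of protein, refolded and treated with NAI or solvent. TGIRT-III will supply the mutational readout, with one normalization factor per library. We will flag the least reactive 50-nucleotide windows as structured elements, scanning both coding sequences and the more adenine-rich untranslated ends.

Most people would ask whether bound proteins could masquerade as structure, but this RNA will have been stripped of them. I am more bothered by selecting the lowest scores from a collection of varying composition. A search for extremes readily picks up a method's blind spots, because items loaded with whatever it measures badly collect at the bottom.

For us, those would be windows crowded with the least responsive base. If that is adenine, our list will favour the untranslated ends, and we might announce a concentration of folded elements where there is only a change in sequence.

I can't deduce the weak base from first principles, and other SHAPE protocols would lead me to expect strong adenines. Yet with NAI and TGIRT-III, adenine can have the smallest mutation increase, possibly because the enzyme leaves many of its adducts unrecorded. That rests on one plant protocol, so for refolded fish RNA it is a suspicion to test.

I will approve the run with some additions. Using positions covered at least 1,000 times in both libraries, we will plot treated and control distributions base by base before scaling. We will retain some ribosomal RNA and compare bases in its well-established hairpin loops, where weak adenines would point to the assay. Finally, we will rescan with adenines masked. A window that looks quiet only when they are included will not be called structured.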